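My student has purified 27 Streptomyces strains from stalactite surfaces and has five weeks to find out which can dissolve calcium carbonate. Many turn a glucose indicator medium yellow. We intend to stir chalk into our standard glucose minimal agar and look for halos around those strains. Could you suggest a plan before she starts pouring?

Make her main plate minimal agar with 2 g/l CaCO₃ and no sugar, paired with the same agar plus 5 g/l glucose. Test all 27, because indicator colour predicts halos poorly. Glucose favours clearing on dilute nutrient agar, but on minimal agar it can block clearing, so your plan might overlook most dissolvers.

After four weeks at 28°C, compare both sets with uninoculated plates and accept a halo on either as positive. Support for this effect is still limited, and strains clearing just one plate will show its direction in yours.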